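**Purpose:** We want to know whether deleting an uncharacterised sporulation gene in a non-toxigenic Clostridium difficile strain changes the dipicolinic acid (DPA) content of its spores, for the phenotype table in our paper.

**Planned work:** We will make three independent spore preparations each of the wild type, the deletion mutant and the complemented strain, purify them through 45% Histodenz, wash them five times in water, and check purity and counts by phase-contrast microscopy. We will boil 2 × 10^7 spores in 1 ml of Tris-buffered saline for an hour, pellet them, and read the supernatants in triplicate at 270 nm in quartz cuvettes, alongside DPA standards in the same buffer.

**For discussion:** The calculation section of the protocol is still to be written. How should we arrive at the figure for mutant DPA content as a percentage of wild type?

At 2 × 10^7 spores per millilitre, we should expect an absorbance of only a few hundredths to about a tenth, so a little background could shift the percentage considerably. Our standards contain only DPA and buffer, whereas the supernatants will contain anything else the spores shed that absorbs at 270 nm. That includes protein, nucleic acid and residual Histodenz.

Such background would not cancel in a ratio. An equal amount in each strain would pull the result towards 100%, and a mutant with a defective coat might retain more debris or Histodenz than the wild type. Five washes make free Histodenz a small worry, but microscopy cannot exclude bound material. Complementation would not settle this either, because it would restore the coat along with the DPA.

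Unequal release is less concerning, since an hour of boiling should empty the spores even if their heat resistance differs. Counting them directly also avoids any bias from poor germination. The gradient matters more, because DPA contributes to spore density. If the mutant makes some DPA-poor spores, these may stay above the Histodenz, leaving us to compare its most normal spores with ordinary wild-type ones.

We should therefore hold an equal, unboiled aliquot of each preparation for the same hour, pellet it, and subtract its supernatant reading from the boiled reading. We then convert that difference to DPA using the slope of the standard curve and divide by the number of spores. After averaging the triplicates within each preparation, we divide the mean of the three mutant preparations by the wild-type mean and multiply by 100. The complemented strain is treated likewise, and the confidence interval should include variation in both numerator and denominator, with three replicates per strain.

Two precautions belong in the protocol. We should scan the boiled supernatants against a standard, looking for the DPA peak near 270 nm and its shoulder near 278 nm, because the unboiled blank misses contaminants released only by heat. We should also inspect the upper gradient layer for excess mutant spores. If both checks are clean, we can be fairly confident in reporting the figure as the DPA content of purified spores relative to wild type.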